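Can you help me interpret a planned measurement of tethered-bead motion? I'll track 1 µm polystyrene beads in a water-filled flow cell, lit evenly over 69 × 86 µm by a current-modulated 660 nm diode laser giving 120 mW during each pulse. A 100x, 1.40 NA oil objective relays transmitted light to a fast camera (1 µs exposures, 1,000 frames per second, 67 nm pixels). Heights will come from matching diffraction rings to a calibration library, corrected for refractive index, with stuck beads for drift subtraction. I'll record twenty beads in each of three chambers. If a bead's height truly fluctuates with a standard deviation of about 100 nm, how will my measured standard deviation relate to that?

Your exposure sounds short, so start with the photon budget. At 120 mW, one microsecond delivers 120 nJ, or roughly 4 × 10¹¹ photons. Your field covers about 1.3 million pixels, giving 300,000 photons per pixel before losses. Even if only 5% are detected, that is 15,000 electrons, with shot noise below 1%. Rings spanning thousands of pixels should then give heights to within a few nanometres. Noise adds in quadrature, so it would have to reach about 45 nm to inflate your result by 10%, whereas 5 nm gives just 100.1 nm.

You are more likely to have surplus light. Fast cameras often hold a few tens of thousands of electrons per pixel, so efficient optics could clip the bright rings. You would see that when recording the library, and modest attenuation would fix it with ample precision left. Polystyrene and water barely absorb at 660 nm, so heating is negligible.

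Timing is also comfortable. With a diffusion coefficient of roughly 0.4 µm²/s, the bead moves about 1 nm per exposure, far too little to blur 100 nm fluctuations. It explores that range in roughly 25 ms, or perhaps 100 ms or more near the wall, so your frame rate resolves the motion and a minute's recording samples it hundreds of times.

With the rings unsaturated, you should measure a standard deviation very close to the true 100 nm, probably within several percent. The remaining error will come mainly from axial calibration and record length.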